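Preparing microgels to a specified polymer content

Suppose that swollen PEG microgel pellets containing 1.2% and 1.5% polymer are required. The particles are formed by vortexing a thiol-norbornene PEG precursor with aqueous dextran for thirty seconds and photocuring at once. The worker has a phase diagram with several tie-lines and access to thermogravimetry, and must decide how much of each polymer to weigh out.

The controlling quantity is the PEG concentration of the whole mixture. Tie-line endpoints predict poorly because they assume equilibrium, whereas prompt curing appears to capture phases partly homogenized by mixing.

Prepare calibration batches at 2.2, 3.5 and 5.3% PEG, using the diagram to keep them firmly biphasic with excess dextran-rich phase. Hold the interval before illumination brief and uniform, as prolonged standing increases polymer content. Wash, swell and pack the products consistently. For each, divide the mass lost at about 350–425 °C by the wet mass, which includes water between particles.

Plot this fraction against overall PEG and fit a line without forcing it through zero, since the response is less than proportional. Interpolate to 1.2% and 1.5%. Pellets of equal content may still differ in stiffness, which tends to decline as the dextran-rich to PEG-rich volume ratio increases.

The relationship has been examined only narrowly. Verify it by checking that equal overall PEG on two tie-lines gives similar pellets, and do not presume it for pre-equilibrated phases, microfluidic droplets or slow gelation.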